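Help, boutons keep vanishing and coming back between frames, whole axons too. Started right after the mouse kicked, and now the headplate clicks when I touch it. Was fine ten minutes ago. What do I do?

The headplate or its clamp has come loose, so axons are moving in and out of focus. Stop scanning, shutter the laser and raise the objective. Don't wiggle the plate again, and if the mouse is awake or light, anaesthetise it and keep it warm, since another kick could tear the plate off.

Check the clamp screws and post first. If one is loose and the plate is solid on the skull, reseat and tighten it. If the click is gone and a short time series holds steady, find your field from the vessels and retake the stack.

If the plate moves against the skull, or the cement is cracked or lifting, end the session and unclamp while supporting the mouse. If bone and window are intact and your protocol allows repair, remove loose cement under anaesthesia, clean and dry the skull, and rebond with Metabond or similar. Glue over a damp crack rarely holds. Give analgesia and a few days before head fixing again.

If there's bleeding, leaking fluid, broken bone or a displaced window, keep the mouse under, cover exposed tissue with sterile saline on gauze and call the vet now, as it may need euthanising.

Note the time of the kick and exclude the unstable frames, or they'll score as bouton loss. Everything before it is fine.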